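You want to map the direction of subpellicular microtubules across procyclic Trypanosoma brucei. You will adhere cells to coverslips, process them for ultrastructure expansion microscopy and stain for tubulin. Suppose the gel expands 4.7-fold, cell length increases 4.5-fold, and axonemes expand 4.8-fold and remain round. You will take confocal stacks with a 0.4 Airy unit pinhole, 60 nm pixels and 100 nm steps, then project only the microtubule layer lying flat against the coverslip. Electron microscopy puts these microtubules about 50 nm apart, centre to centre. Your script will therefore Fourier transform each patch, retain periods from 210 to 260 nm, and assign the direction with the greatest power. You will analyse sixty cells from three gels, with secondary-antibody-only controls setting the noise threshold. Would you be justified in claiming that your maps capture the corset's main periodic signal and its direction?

A spacing of 50 nm becomes 225 to 240 nm at these expansion factors, so my band is centred sensibly. Pixels of 60 nm give nearly four samples per period, and a high-aperture objective with that small pinhole should transmit the pattern, though at low contrast. Projecting only the flat layer avoids both foreshortening at the flanks and crossing stripes from the far side.

But do neighbouring microtubules stay evenly spaced on their way into the expanded gel? The 50 nm figure describes a sheet held together by protein bridges. Mine will settle on glass, soak in anchoring solution, be denatured and then be pulled apart by swelling. If some bridges yield before others, the microtubules could separate into pairs or small groups with wider gaps between them. Cell length mostly reports stretching along the microtubules, and the axoneme is a different structure with different links. Neither measurement tests the spacing across the corset, and even a correct cell width would establish only its average.

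If pairs formed, the repeat would be near 470 nm, which the microscope transmits much better than 235 nm. My script would discard that peak and keep whatever lay in the band, perhaps its harmonic. The directions might still be right, since the pairs would run along the original microtubules, but I would have misidentified the main signal. With irregular grouping, the band could hold mostly noise, and the script would still choose a direction. Secondary-only controls would not protect me, because brightly stained patches carry more photon noise than nearly dark ones. Sixty cells would simply repeat the error.

I do not know that grouping occurs, and I have more confidence in the directions than in the period. However, an analysis that keeps one narrow band cannot show that this band dominates, so I would not make the claim yet. I will first inspect unfiltered spectra beside the raw patches from all three gels, then set the band around the peak that corresponds to the visible stripes.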